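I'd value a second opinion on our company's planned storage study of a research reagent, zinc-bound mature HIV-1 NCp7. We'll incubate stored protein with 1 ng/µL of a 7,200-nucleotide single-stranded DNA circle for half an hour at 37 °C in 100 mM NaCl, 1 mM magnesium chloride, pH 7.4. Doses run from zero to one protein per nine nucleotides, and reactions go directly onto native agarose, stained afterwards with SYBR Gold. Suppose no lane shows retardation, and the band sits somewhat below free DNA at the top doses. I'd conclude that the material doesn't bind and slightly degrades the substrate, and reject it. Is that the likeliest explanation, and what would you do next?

Your reading assumes that bound DNA must run more slowly, so I'd start by asking whether that holds for this pair. NCp7 is small and basic. At one protein per nine nucleotides it adds mass and cancels some charge, both of which favor retardation. But a 7,200-nucleotide single-stranded circle is a large, floppy object whose passage through agarose depends strongly on its shape. NCp7 is a nucleic acid chaperone that promotes annealing and condensation, so it could fold each circle into a tighter particle. That could offset the slowing at low doses and outweigh it near saturation, which is about where your titration ends.

Could the protein simply have died in storage? Cysteine oxidation and zinc loss are plausible, but inert protein should leave the band where it was. Complexes falling apart in the gel should do the same. Neither explains a dose-dependent increase in mobility.

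A contaminating nuclease could work in your magnesium buffer, and its effect would rise with dose. Yet random cutting should produce full-length linear molecules and then a downward smear. A band that stays discrete and moves modestly ahead fits that less well, although limited linearization remains possible. Your explanation also needs two faults, lost binding and contamination, whereas compaction needs only the protein's normal behavior.

I therefore think the likelier explanation is that the protein binds and compacts the DNA, and I wouldn't reject it on this gel. Next, split a top-dose reaction, treat half with SDS and proteinase K, and run both halves beside identically treated DNA alone. I expect the deproteinized band to return to the free DNA position, which would show reversible binding to intact substrate. If it stays fast or smears, degradation becomes the better reading.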